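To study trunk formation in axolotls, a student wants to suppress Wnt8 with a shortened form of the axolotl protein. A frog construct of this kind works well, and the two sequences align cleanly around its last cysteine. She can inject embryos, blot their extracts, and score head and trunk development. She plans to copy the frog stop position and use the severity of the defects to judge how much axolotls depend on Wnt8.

Consider what produces a defect. At a fixed mRNA dose, fragment abundance reflects synthesis and loss. As a rough model, inhibition rises with abundance multiplied by interference per molecule. The embryo then responds according to its need for the signal. A mild defect could therefore mean little need, little protein, or an ineffective protein.

Alignment fixes neither molecular factor, because the residues surrounding a shared cysteine and the rest of the fold differ between species. Thus a cut 12 residues upstream can help one ortholog, as with human WNT11, and hurt another, as with frog Wnt11b. Whether Wnt8 is equally sensitive needs checking directly.

The endpoint must therefore be varied. She should build the aligned version, one about 12 residues shorter, and another neighbor, all without added tails. She should inject siblings equally, including full-length and frog inhibitor controls. Using a shared epitope, she divides each band by its loading control and then by the full-length value. Finally, she scores enlarged and reduced heads separately, keeping a well-expressed fragment that mimics the inhibitor and differs from active ligand.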